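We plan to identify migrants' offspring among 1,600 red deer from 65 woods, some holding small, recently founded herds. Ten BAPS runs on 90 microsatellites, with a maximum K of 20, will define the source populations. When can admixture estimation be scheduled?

Admixture will inherit a classification tested under only one starting condition. Whatever repeats have in common contributes nothing to their scatter, however much it affects the answer. Stored rabbit sera, for instance, can give the same antibody potency on retesting, while a new cohort given the identical vaccine differs, for unknown reasons.

Here the common condition is the ceiling, which also determines how finely BAPS can split the deer initially. All ten runs may merge a young herd with its parent population, leaving ancestry from that herd undetectable.

Schedule two stages first. Cluster whole woods, using ten runs at K = 30, and take the best log marginal likelihood as a benchmark. Then cluster individuals, with unchanged data and model, at ceilings such as 100, 300, 500 and 800. Once their score matches or beats the benchmark and stops improving, compare memberships and estimate admixture from the best partition.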